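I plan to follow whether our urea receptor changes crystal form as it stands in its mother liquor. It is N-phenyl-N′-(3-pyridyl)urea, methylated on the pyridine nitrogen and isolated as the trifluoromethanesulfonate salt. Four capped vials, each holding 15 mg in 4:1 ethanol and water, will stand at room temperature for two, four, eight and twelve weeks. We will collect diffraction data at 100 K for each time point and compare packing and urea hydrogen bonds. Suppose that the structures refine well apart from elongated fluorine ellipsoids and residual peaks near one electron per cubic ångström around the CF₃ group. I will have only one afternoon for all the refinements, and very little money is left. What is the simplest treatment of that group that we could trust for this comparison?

Elongated fluorine ellipsoids with nearby residual peaks usually mean that a triflate CF₃ group librates or occupies more than one orientation about the S–C bond. The customary remedy is a restrained two-site model. That serves a structure in which the anion's geometry or the final residuals matter, whereas this comparison rests on the cell, symmetry, packing and urea contacts.

Could the density signal a chemical change? Tetrafluoroborate and hexafluorophosphate can hydrolyze during long standing in wet solvent, but triflate is very stable in aqueous ethanol at room temperature. The quaternized pyridine also requires a counterion, and no other is supplied. Serious twinning or a wrong space group would tend to cause trouble beyond one group in otherwise well-refined structures.

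Could the disorder affect the hydrogen bonds? The methylated nitrogen cannot accept one, so the sulfonate oxygens are likely acceptors. Masking the anion would therefore remove part of what is being compared. Disorder of the whole anion would also matter, but should show at sulfur and oxygen, which refine well. Rotation of CF₃ alone leaves those atoms in place.

Could leaving it unsplit distort the rest? Localized peaks of about one electron per cubic ångström will raise the R factors and uncertainties somewhat, but are unlikely to move nitrogen or oxygen enough to disguise a different motif. Splitting would tidy the difference map, at the cost of restraints and correlated parameters that contribute little to identifying the form.

The simplest trustworthy treatment is therefore to keep the whole triflate, refine CF₃ as one fully occupied orientation with anisotropic fluorines in all four structures, and report the probable unresolved rotational disorder. Hydrogen bonds should be compared through their connectivity and N···O distances. This costs nothing and is very likely to reveal any real change of form among the crystals measured, though it is less secure for tiny differences in distance.

One check is worthwhile: split the fluorines over two restrained orientations in the worst dataset. The N···O distances should stay within about their standard uncertainties, and only if they move further does that model need copying to the other three.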